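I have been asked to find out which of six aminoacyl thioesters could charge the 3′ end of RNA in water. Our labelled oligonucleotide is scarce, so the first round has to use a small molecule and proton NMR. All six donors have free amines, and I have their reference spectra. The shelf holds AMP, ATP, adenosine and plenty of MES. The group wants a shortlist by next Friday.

My instinct is AMP, which dissolves easily and resembles an RNA residue. But its phosphate is a monoester, carrying more negative charge than RNA's diester. That strongly suppresses aminoacylation, probably by raising the diol's pKa, so I could discard good donors. ATP is also a poor acceptor. Plain adenosine reacts comparably to diesters, making it my choice. Its 5′-OH barely competes and needs no protection.

I'll mix 20 mM adenosine with 200 mM donor in 0.5 M MES, pH 6.5, at room temperature. If it won't dissolve, I'll drop to 2 mM adenosine. After following the spectra for at least a day, I'll divide the summed H1′ integrals of the 2′-, 3′- and bis-esters by those of all nucleoside species. Deoxy and dideoxy controls should barely react.

Results differ between labs, so one donor gets a parallel AMP tube to check the penalty here. Then I'll retest hits on our oligonucleotide, annealed to its complement to suppress internal acylation, using cold denaturing gels near pH 5. Close rankings may shift.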